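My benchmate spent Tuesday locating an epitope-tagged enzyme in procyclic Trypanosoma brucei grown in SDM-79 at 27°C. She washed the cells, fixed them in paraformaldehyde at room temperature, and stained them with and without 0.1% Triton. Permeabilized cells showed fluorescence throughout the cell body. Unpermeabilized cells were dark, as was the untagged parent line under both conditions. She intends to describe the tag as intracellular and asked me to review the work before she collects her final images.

Keep the present fixation and collect the images, because these cells are procyclic. Fixation temperature becomes a concern in bloodstream forms, where warm formaldehyde appears to cross-link the variant surface glycoprotein coat over shorter proteins, hiding them even after Triton. Those cells need chilling and washing before fixation at 0°C. Procyclic cells lack that coat, so it gives her no reason to repeat anything. Her signal requires detergent and is absent from the untagged parent, which supports the usual reading. She can report the tag as intracellular.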